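Genes in one bacterial biosynthetic cluster can give opposite expression readings under the same stress. In nitrogen-starved *Microcystis*, RNA-seq counts fall for some synthesis genes, show no detectable change for others, and rise for several tailoring and transport genes, while product per cell falls. Letting one gene represent the pathway can therefore miss a response or point in the wrong direction.

**What should I measure?**

Measure every cluster gene separately in three treated and three control cultures. Choose strand-specific RNA-seq, so antisense RNA is not counted as mRNA. Sample RNA, product per cell and a stress indicator together, at the same time daily. Continue through stress and recovery, because some genes read low even after product recovers. This design takes many samples and has not been compared with smaller panels or sparser schedules.

Report each gene alongside the product. Treat a single-gene result, especially a null, as evidence about that gene only.

**What if I already rely on one marker?**

If it is unvalidated, run qPCR on random-primed cDNA for your marker, another synthesis gene and a distant tailoring or transport gene. Use at least three stressed and three time-matched control cultures, efficiency-checked primers and controls without reverse transcriptase.

If between-gene differences in quantification cycle shift with treatment, the readings disagree, whatever the cause, so assay every gene. If confidence intervals exclude a meaningful shift, keep the marker for those genes and conditions only, because all three could miss a response. If intervals are wide, add replicates.

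**Why do the readings disagree?**

Internal promoters, early termination and unequal RNA decay are untested explanations. Alternatively, all the cluster's mRNAs may fall together, with antisense RNA inflating some counts in unstranded sequencing and limited sensitivity hiding small falls.

**How widely does this hold?**

The disagreement is established by RNA-seq for the microcystin cluster in one cultured *Microcystis* strain under nitrogen deprivation. The rises can be under twofold and fade within about two days of restoring nitrogen. Genes within some nutrient transporter sets move together, but do not assume agreement for other clusters, strains or stresses.

**When is one gene enough?**

One gene suffices for questions about that gene alone, and one validated DNA marker suffices for counting cluster copies. For pathway expression, use one marker when it demonstrably tracks the other genes and the product in your strain and conditions. Otherwise, measure every gene alongside the product.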